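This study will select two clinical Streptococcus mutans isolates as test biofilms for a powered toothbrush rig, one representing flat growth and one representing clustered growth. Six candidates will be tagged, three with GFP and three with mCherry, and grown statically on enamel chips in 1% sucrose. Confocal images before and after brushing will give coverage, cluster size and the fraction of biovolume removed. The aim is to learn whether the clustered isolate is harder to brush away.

**Rationale.** Candidates will be classified only after their tagged versions have matched their untagged parents. In static sucrose biofilms, an isolate can be confluent with a GFP construct and aggregated with an mCherry construct. Selecting from fluorescence images alone could give us a clustered representative that naturally grows flat, and every brushing result would inherit that error.

**Qualification cultures.** Each tagged strain and its parent will be grown side by side on enamel in antibiotic-free biofilm medium, in three independent cultures. If chips for brushing will be grown under selection, the tagged strain will also be examined with that antibiotic. Continued fluorescence will be required, as plasmid loss could produce a misleading match.

**Imaging and acceptance.** Parents and derivatives will receive the same stain, and at least five sites per chip will be imaged through that stain's channel. Coverage and cluster size will be summarized by culture. A strain will be accepted if it agrees with its parent within replicate variation. Aggregation shared with the parent is acceptable, and the rule applies equally to both colors.

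**Replacement.** A consistently different strain will be rebuilt with the other reporter and assessed again. This is a first attempt with no guarantee of success. If neither version qualifies, a fresh transformant or another vector or marker will undergo the same assessment.

**Interpretation of failures.** We will record these as altered architecture in the tagged strain. The images cannot distinguish an effect of the fluorescent protein from one of the plasmid, marker, selection or a mutation.

**Brushing outcome.** Each isolate will be grown alone. Removal will be calculated as 1 − (biovolume after brushing / biovolume before brushing), with independent cultures as the unit of analysis. Conclusions will apply to the two isolates tested.

**Selection rule.** The flattest and the most clustered of the accepted strains will go forward to the rig.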